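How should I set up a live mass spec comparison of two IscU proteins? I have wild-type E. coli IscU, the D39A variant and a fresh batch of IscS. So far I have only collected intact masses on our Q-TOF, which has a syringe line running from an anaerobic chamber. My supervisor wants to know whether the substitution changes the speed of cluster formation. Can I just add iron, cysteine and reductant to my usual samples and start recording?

Best answer: Your usual samples are probably in ammonium acetate, and that is the main thing to change. Here the enzyme has to work in whatever you spray, and acetate inhibits it. Expect roughly a quarter of the usual desulfurase activity, though assembly may suffer by a different amount. The mechanism is unsettled, but sluggish sulfur delivery could make your two proteins look identical.

1. Keep the chamber under 2 ppm oxygen and move everything into deoxygenated 200 mM ammonium formate, pH 8.0. Strip zinc equally from both scaffolds, since it blocks iron binding.
2. Mix 10 µM IscU with 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT. When ready to measure, add 0.2 µM IscS. Stay near that 1:50 ratio, or +32 Da sulfur adducts will crowd the spectrum. IscU above about 15 µM may clog the nebulizer, depending on your source.
3. Do it in a sealed cuvette first, because formate also costs you some activity. Watch 456 nm for each protein, with a parallel reaction in 50 mM Tris, 150 mM NaCl, pH 8.0. Convert using ε = A/(IscU concentration × path length). The formate-to-Tris ratio of initial slopes tells you how much activity survives. Make sure wild type and D39A fall in the same order in both buffers.
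4. Start a fresh reaction and infuse it at once. Note the delay between mixing and the first scan, then collect for 25–30 minutes. Plot cluster-bound signal divided by all IscU signal, and compare its time course with your cuvette trace.
5. Verify the product. A [2Fe-2S] cluster adds about 174–176 Da, and its peak should move up about 2 Da with iron-57 or 4 Da with sulfur-34 cysteine. Sulfur adducts alone are no evidence of a cluster, as they appear without iron.

Give your supervisor the result as D39A relative to wild type in formate. Neither rate is a physiological value.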